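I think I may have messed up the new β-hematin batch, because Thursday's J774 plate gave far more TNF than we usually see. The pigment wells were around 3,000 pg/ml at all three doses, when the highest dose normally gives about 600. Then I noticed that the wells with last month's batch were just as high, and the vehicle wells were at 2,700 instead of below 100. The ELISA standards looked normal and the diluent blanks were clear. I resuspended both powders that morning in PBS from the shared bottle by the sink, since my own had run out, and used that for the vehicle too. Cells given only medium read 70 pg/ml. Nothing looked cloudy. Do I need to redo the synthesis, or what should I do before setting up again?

Don't redo the synthesis. The shared PBS is almost certainly the culprit, probably through endotoxin. Vehicle alone gave nearly the whole response, both batches behaved alike, and your medium-only wells and ELISA controls were fine. PBS can carry plenty of endotoxin while looking perfectly clear.

Take that bottle out of use and tell whoever shares it. Discard Thursday's suspensions, because endotoxin sticks to the pigment, and washing or autoclaving won't reliably remove it. Dry powder that never touched the PBS should be fine. Resuspend it in unopened, endotoxin-free PBS using pyrogen-free tubes, and replace anything else you made from the shared bottle.

On the next plate, run medium alone, fresh PBS, the suspect PBS at Thursday's volume, and both batches at your usual doses. I'd expect fresh PBS below 100 pg/ml, the suspect PBS high, and last month's batch back near 600 at the top dose. An LAL test on the bottle would confirm endotoxin if you want proof. If fresh PBS is also high, check the tubes and any shared sonicator probe.

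Thursday's plate can't tell you about the new batch, so judge it on this repeat. Only if it alone stays high, or you suspended all of it, would I consider remaking it. Keeping a few small PBS aliquots of your own will spare you a recurrence.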